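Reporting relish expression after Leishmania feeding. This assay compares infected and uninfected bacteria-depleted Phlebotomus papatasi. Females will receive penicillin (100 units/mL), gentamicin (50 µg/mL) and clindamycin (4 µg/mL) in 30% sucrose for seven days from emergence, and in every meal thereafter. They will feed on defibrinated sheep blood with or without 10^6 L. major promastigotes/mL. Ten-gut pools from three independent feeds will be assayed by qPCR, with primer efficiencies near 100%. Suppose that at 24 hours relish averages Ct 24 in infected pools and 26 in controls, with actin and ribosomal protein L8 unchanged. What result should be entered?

The antibiotics continue in the infective meal, so the parasites are exposed to them in a gut with few bacteria. Could that make the infection too abnormal to interpret? Penicillin and gentamicin at these concentrations are routinely used in promastigote culture, and 4 µg/mL clindamycin is unlikely to do much in a day. Bacterial depletion could affect later development, but at 24 hours the parasites are still within the blood meal, days before anterior migration and metacyclic differentiation. Both groups also receive the same drugs, and bacteria-depleted flies are the stated subject of the assay. The comparison therefore stands.

With both reference genes unchanged, ΔΔCt is 24 − 26 = −2. At near 100% efficiency, relative expression is 2², or 4.

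Enter the result as: "At 24 hours after feeding, relish mRNA was approximately fourfold higher (log2 fold change +2) in guts of L. major-infected, bacteria-depleted P. papatasi than in uninfected, bacteria-depleted blood-fed controls, normalised to actin and ribosomal protein L8 (ten-gut pools from three independent feeds)."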